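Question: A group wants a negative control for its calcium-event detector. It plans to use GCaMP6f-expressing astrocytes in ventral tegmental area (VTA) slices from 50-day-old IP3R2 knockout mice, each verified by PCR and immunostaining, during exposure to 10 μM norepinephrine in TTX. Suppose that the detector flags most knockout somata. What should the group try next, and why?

Model answer: Misidentified animals are an unlikely explanation, since each is verified in two ways.

The control is presumed blank because one source of signal has been removed. If other sources remain, true detections get labeled as errors, and tuning them away damages a working instrument.

VTA astrocytes can release stored calcium without IP3R2, probably through other IP3 receptors. Raising the threshold until knockouts look empty could therefore blind the detector to real, small responses.

The group should first confirm wild-type responses in its own hands, because findings range between labs, without explanation, from almost complete activation to none apparent. It should then compare size and shape against a pre-drug baseline, looking for knockout plateaus near a third of the height of wild-type oscillations. For a better blank, it should start 50 μM cyclopiazonic acid immediately after one application, then reapply norepinephrine. Somatic signals that come from stores should vanish, while persisting in blocker-free slices.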